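A hasty reader would conclude that a channel lacking its last residue cannot bind 14-3-3 proteins, since the interaction seems to vanish in cells. Yet a synthetic, phosphorylated tail binds only moderately more weakly. The deletion also hinders the phosphorylation that binding requires. One alteration causes two defects, and the assay charges both to one account.

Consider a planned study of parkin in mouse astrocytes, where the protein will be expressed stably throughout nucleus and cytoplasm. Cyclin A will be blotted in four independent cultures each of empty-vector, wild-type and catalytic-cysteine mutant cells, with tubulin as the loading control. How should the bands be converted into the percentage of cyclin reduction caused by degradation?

Here too, two losses could feed one readout. The cysteine substitution corresponds to the deletion, ligase activity to binding, and transcriptional repression to the overlooked phosphorylation. Human parkin C431S loses repression of cyclin mRNA in glioblastoma cells. If astrocytes behave similarly, the calculation could report complete degradation where there is none.

Base the analysis instead on intact parkin bearing an N-terminal nuclear export signal (NES). Verify nuclear depletion, matched abundance and loss of mRNA repression. Then calculate the retained effect, R = (EV − NES)/(EV − WT), where EV is empty vector and WT is wild type. A value near zero supports repression, provided that degradation is not nuclear. A value near one means that a cytoplasmic mechanism suffices. Do not report R as a percentage degraded, because concentrating parkin in the cytoplasm may strengthen degradation.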